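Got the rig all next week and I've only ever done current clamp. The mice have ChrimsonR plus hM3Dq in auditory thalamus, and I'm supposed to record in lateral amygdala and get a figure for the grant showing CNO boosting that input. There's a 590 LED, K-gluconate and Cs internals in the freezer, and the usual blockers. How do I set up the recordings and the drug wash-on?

Check the direction on day one, because terminal hM3Dq may leave EPSCs unchanged or shrink them. Gq signaling can raise or lower release, depending on the synapse.

Voltage clamp at −70 mV with Cs internal plus 5 mM QX-314, and 100 µM picrotoxin in the bath. Every 20 seconds, give two 1 to 2 ms flashes 100 ms apart, adjusted for 100 to 200 pA EPSCs. Record ten minutes of baseline, then 5 µM CNO for fifteen. Keep slices dark, use one cell per slice, and reject cells whose series resistance exceeds 25 MΩ or drifts 20%. Plot normalized amplitude and paired-pulse ratio against vehicle runs, ideally adding DREADD-free controls. A smaller first EPSC with a higher ratio suggests reduced release.

If there's no boost, use K-gluconate to record CNO-induced firing in labeled thalamic neurons, which supports increased excitability for the grant, and show the synaptic result alongside it. Save thalamic slices from every mouse.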